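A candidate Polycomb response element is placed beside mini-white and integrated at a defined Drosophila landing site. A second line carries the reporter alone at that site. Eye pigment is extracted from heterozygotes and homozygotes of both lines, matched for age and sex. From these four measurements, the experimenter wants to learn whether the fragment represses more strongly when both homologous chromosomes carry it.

Start with the reporter alone. Let its heterozygotes make pigment C and its homozygotes make gC. Copy number suggests that g is 2, but at some sites it is several times larger. Evidence on its range is limited, so g must be measured.

Now let the fragment reduce pigment by a factor R1 in heterozygotes and R2 in homozygotes. The test line then gives C/R1 and gC/R2. Pairing-sensitive silencing (PSS) is the additional repression in homozygotes, R2/R1.

The test line's heterozygote/homozygote ratio equals R2/(gR1), which still contains g. The control's ratio equals 1/g, so dividing cancels it:

PSS score = (test heterozygote / test homozygote) / (control heterozygote / control homozygote) = R2/R1.

Assuming a doubling instead understates the score by a factor of g/2. If g were 10, a test line that doubled would conceal fivefold silencing.

Propagate uncertainty from all four measurements, and report them with R1 and R2. A score clearly above 1 indicates PSS. The cancellation requires a shared site, so it cannot be used for random insertions.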